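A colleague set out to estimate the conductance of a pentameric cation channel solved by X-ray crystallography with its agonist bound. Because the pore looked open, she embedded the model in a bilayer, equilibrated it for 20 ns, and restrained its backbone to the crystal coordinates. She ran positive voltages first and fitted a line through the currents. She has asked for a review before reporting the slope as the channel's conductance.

Reporting that slope could conceal a model that passes severalfold too little inward current, even if its outward value matches experiment. A crystal model, like a cryo-EM model, may combine an open pore with tight extracellular side portals. Her restraints would keep them tight and starve the pore of incoming ions.

She should ease off the restraints and run about four field-free replicates of a microsecond each, with the agonist weakly tethered. Relaxation can need hundreds of nanoseconds, so this is the main revision. When domain RMSDs, hydration and portal widths stop drifting, she should choose at least two representative frames that remain open, blind to their currents.

Those frames become the new backbone references, at 5 kcal/mol/Å². Each needs at least three 150 ns runs at 0, ±100 and ±250 mV, with the crystal model alongside. She should fit each polarity separately and compare both slopes and their ratio with recordings. That check matters because the remedy rests on limited work with cryo-EM models and can leave outward conductance too high.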